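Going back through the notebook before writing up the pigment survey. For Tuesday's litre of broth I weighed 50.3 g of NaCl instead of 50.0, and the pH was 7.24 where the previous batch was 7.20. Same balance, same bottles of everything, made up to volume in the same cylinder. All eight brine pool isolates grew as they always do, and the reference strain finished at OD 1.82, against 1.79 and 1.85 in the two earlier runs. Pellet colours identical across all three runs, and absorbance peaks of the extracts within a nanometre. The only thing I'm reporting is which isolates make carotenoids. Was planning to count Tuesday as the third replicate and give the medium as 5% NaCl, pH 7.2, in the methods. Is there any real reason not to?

No, count Tuesday as the third replicate and give the medium as 5% (w/v) NaCl, pH 7.2. Your 5.03% and pH 7.24 both round to those values and are ordinary variation between batches, far too small to change which isolates make carotenoids. The reference OD, pellet colours and absorbance peaks all agree across the runs, too.

Leave the exact figures in the notebook and go ahead with the write-up.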